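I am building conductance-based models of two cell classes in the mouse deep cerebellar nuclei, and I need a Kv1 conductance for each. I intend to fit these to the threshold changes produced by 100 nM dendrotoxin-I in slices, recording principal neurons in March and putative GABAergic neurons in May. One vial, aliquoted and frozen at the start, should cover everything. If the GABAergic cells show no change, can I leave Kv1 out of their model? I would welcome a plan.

On that schedule, you could not justify leaving it out. Frozen dendrotoxin appears to lose potency over weeks in mouse cerebellar slice work, even when prepared as the supplier advises. Threshold normally becomes more negative by an average of about 4 mV in putative principal neurons and only about 1.5 mV in putative GABAergic neurons. You would be seeking the smaller effect with the older toxin, and your fit would turn any incomplete block into a low conductance. Extra cells would not correct that.

1. Change the schedule, which matters most. Record both classes over the same period, within about four weeks of dissolving the toxin. That is a workable window, not a guarantee of potency. Dissolve another vial if you need longer, and enter the stock's age with every cell.

2. Block fast synaptic transmission, collect a baseline, and apply 100 nM toxin for about ten minutes.

3. Inject steady current to return the voltage between spikes to its baseline value. It can move either way under toxin, and it affects the spike shape you are fitting. Compare averages of at least 50 spikes from each condition in the same cell.

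4. If any weak or null results come from older stock, test that stock against newly dissolved toxin, preferably from the same lot, on the principal neuron threshold shift. Differences among cells, slices and lots can imitate ageing, so use several cells for each, in interleaved slices, with identical concentration, exposure and perfusion. Consistently smaller shifts point to weakened stock.

5. If it is weaker or used up, first try repeating the key recordings with fresh toxin, and see whether the null persists.

Set the conductance to zero only when toxin that gives a full-sized known response leaves these cells unchanged, with a confidence interval narrow enough to exclude an effect that matters to the model. Until then, keep Kv1 in both models.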